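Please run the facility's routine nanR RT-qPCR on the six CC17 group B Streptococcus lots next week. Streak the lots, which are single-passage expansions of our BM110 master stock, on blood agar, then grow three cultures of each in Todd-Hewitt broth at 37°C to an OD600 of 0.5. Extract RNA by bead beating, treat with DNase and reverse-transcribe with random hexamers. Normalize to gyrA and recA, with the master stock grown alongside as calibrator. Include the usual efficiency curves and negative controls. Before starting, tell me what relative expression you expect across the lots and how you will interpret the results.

These lots are one passage from the same master stock and will be grown alongside it, so I have little reason to expect a difference in nanR. A regulatory variant could take over during one expansion, particularly from a single colony, but I think that unlikely.

A lot could look different simply because of its state at harvest. As a regulator associated with sialic acid use, nanR may respond to sugar availability, and streptococcal chains make optical density an imperfect guide to growth. However, Todd-Hewitt cultures at an OD600 of 0.5 should still be growing exponentially, and three cultures per lot will show the ordinary scatter. A shifting reference gene could also pass for a nanR change, especially if stress induces recA, but I would see recA move relative to gyrA.

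I could also get a falsely flat result. Residual genomic DNA would pull every ratio toward one, since all the lots should carry the same gene copies. DNase treatment makes that unlikely, and the usual no-RT controls would expose it. Primer dimers or contaminated reagents could likewise give uniform signals, but they would appear in the no-template wells, while the efficiency curves will show whether nanR falls within the measurable range. None of these possibilities calls for anything beyond the routine assay.

I will run the protocol as written, expecting all six lots near 1.0 relative to the master, probably within about 0.7 to 1.4. I will normalize to the geometric mean of gyrA and recA and report log2 ratios with confidence intervals, treating cultures as the replicates. With clean controls and stable references, I will flag a consistent shift of about twofold or more as a likely lot difference, but not one stray culture. Values near one will mean that the lots match the master for nanR expression under these conditions.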